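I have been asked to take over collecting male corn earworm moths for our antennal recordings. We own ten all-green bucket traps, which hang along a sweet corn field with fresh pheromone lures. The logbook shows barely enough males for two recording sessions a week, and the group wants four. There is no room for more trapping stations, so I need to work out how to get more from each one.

Green buckets blend into leaves, and these males seem to steer by brightness contrast as well as scent, even at night. I'll try the green, yellow and white model, which may double the catch or better. For the same reason, if I substitute wire cones, I'll cover both cone and collector in white cheesecloth. The payoff varies, so before replacing everything I'll set out several bright and green pairs with matching lures, swap positions nightly, and compare both the counts and each trap's fraction of its pair's nightly total.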